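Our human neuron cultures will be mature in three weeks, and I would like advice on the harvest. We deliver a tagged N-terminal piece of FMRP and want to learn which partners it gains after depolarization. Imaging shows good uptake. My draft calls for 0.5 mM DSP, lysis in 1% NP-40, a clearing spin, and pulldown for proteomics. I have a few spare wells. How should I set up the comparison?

Spend the spare wells on the DSP dose, because the whole comparison depends on it. Your 0.5 mM can make most of this bait insoluble, leaving an unrepresentative remainder for proteomics. It is more likely to stay soluble around 1–10 µM, which even a tenfold reduction would miss.

Expose washed neurons to 0, 0.5, 1, 5, 10, 25, 50 and 100 µM in PBS for 30 minutes at room temperature. Quench with 20 mM Tris, pH 7.5, for 15 minutes, then lyse and spin. Probe matched shares of pellet and supernatant on a reducing blot for the fragment and endogenous FMRP. Keep the highest dose before either pellet-to-supernatant ratio climbs clearly above baseline. If you cannot spare enough wells, use 10 µM.

Support for that figure is limited, so check that it improves partner recovery over no DSP. Then harvest at least three replicates each of resting and depolarized neurons, holding density and volume constant. Confirm bait enrichment, score each condition against equally crosslinked neurons lacking bait, and compare the enriched partners.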